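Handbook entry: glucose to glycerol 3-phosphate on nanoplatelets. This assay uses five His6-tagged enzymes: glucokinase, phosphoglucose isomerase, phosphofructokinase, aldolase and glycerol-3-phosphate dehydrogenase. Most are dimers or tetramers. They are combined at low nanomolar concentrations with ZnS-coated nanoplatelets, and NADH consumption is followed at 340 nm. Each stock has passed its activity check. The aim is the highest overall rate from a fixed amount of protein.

These multimers carry several tags, so they cross-link platelets as they bind. Premixing surrenders control over which enzymes become neighbors.

1. Dispense buffer and platelets first, so each enzyme binds on arrival.
2. Add enzymes singly, glucokinase through dehydrogenase, mixing gently and waiting 10 minutes each time. This probably places consecutive enzymes together. Reversing the order is worse than premixing.
3. Also try adding one-fifth of the platelets before each enzyme. Fresh portions help with quantum dots but are unproven with platelets.
4. Compare both with a matched premix in triplicate, because results vary between labs.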